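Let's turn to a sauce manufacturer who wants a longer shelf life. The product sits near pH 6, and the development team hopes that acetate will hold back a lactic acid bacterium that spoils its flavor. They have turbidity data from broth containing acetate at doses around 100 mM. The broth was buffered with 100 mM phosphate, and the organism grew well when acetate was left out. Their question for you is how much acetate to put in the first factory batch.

Retest those doses with 0, 10, 50 and 100 mM added phosphate before naming an amount. A buffer can leave growth untouched by itself and still make an acid look much more potent. Take that buffer away, as the sauce will, and the chosen dose may fail.

Include an acetate-free control at each level, use three independent cultures, and measure pH before and after growth. Subtract uninoculated blanks, then divide each turbidity by its own level's control. If the ratio changes with phosphate, test the acid-by-buffer term in a regression. Don't try to rescue the design by topping up sodium. That raises ionic strength, a possible cause, without equalizing it.

Base the dose on the weakest buffer that keeps pH within about 0.2–0.3 units, checking that nearby levels agree. Otherwise, show each result with its final pH, since drift may contribute. We know little about how widely this interaction occurs, so confirm the dose in the sauce itself.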